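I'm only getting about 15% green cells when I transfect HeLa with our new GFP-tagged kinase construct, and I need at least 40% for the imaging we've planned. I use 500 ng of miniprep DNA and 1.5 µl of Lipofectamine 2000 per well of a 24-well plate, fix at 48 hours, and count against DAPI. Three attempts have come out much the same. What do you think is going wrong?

My best bet is the construct, since your amounts are reasonable and HeLa usually transfects well. Kinase fusions are often much dimmer than plain GFP, and an active kinase can kill or arrest the expressing cells by 48 hours. Miniprep quality comes next, because endotoxin and salt reduce efficiency and residual RNA inflates the concentration. The third possibility is the condition of the cells or the complexes.

One plate should separate these. Transfect your construct, a trusted plain GFP plasmid, and that same GFP plasmid miniprepped alongside yours. Include untransfected wells, and fix at both 24 and 48 hours.

If both controls work and your construct is better at 24 hours, or the green cells are rounding up, suspect toxicity. Image at 18 to 24 hours and try 100 to 250 ng made up to 500 ng with empty vector. A kinase-dead version or an inducible promoter is the next step. If it is faint at both times, set your threshold against the untransfected wells and stain with anti-GFP, as you may already have more positives than you are counting. Sequence the whole plasmid if you haven't yet.

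If only the trusted prep works well, make an endotoxin-free midiprep. I'd start one now anyway, as you will want a single good batch for the imaging.

If everything is poor, use low-passage, mycoplasma-free cells at 70 to 90% confluence and compare 1, 1.5 and 2 µl of reagent, ideally from another tube. Form the complexes in serum-free Opti-MEM for about 20 minutes, leave out antibiotics, and change the medium after 4 to 6 hours.

Should you still fall short of 40%, try Lipofectamine 3000 or FuGENE HD, then a sorted or drug-selected pool, using inducible lentivirus if the kinase is toxic. For single-cell measurements, imaging three times as many fields may be enough, and the dimmer cells usually give the more trustworthy localisation.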